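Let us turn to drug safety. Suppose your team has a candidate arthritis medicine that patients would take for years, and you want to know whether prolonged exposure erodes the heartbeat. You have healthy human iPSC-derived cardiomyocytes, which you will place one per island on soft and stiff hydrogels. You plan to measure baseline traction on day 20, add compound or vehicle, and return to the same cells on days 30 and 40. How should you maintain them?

A cell's force on day 20 is a poor guide to how well its medium will sustain it. Put purified cardiomyocytes back into glucose and you get large, vigorous cells at baseline. Over the following weeks they weaken and die earlier, especially on stiff gels. You would be searching for drug damage against failing controls.

So leave them in the lactate you purified them with. They tend to hold their force or gain a little, possibly because they rely more on oxidative metabolism.

Here is how. Around day 12, switch to RPMI 1640 without glucose, supplemented with glutamine, B27 with insulin, and 4 mM sodium DL-lactate. Purification takes about four days, and then you simply carry on, with no recovery in glucose. Around day 17, move the cells onto gels in that same medium, giving them 5 µM Y-27632 and 5% KnockOut Serum Replacement for just 24 hours. Feed on alternate days through day 40.

You will still lose roughly two thirds on soft gels. Divide the number you need by the fraction you expect to keep, so forty finishers means about 120 starters per group. For stiff gels, let a pilot tell you how many more.

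Store the coordinates and pace at 1 Hz at all three visits, watching for cells that outrun the stimulus on stiff gels. Divide each force by that cell's baseline and take geometric means, because forces are approximately lognormal. Show retention too, since a drug that kills weak cells can make the remainder look stronger.

I should warn you that the evidence is thin and laboratories report mixed outcomes. First run your vehicle controls in both media, on both gels, to the final day. Test fatty acid media against lactate before switching, and recheck tolerance in patient lines, above all those with mitochondrial defects.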